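At 10 mg/kg, ivermectin keeps mice awake. Researchers use it to silence neurons carrying an engineered channel, yet this dose reduces sleep even without a working channel, making the neurons look sleep-promoting. In any field, subtracting vehicle from drug pools everything that the drug does.

**Exercise**

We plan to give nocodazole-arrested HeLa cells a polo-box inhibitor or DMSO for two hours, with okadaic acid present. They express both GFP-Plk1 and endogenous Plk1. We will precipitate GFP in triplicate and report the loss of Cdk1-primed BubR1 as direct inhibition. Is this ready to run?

**Solution**

This subtraction also gives one target credit for every route to the outcome. BubR1 loss corresponds to lost sleep, and fading priming to the drug's extra action. Recovery can drop by a third to over half without competition, despite nocodazole and okadaic acid, overstating the block. Unlike ivermectin's effect, this probably runs through the target, since Plk1 helps activate Cdk1. Results vary between laboratories, so check first.

Measure phosphorylated, self-primed PBIP1/CENP-U per unit of bait, and confirm that its shifted band persists in the input. Add a bait mutated at a compound-contacting residue, verified to resist inhibition while binding phosphopeptide, and leave endogenous Plk1 in place. PBIP1 should leave only the wild-type bait. Whatever leaves the resistant one is lost indirectly or off-target.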